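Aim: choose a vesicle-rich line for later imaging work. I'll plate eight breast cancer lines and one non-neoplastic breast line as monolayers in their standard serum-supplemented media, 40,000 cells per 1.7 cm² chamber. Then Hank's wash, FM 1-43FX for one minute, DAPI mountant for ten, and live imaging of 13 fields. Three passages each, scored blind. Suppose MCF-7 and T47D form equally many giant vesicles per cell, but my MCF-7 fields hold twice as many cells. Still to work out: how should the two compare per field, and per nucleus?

MCF-7 should show about twice as many vesicles per field as T47D, and the same number per nucleus. Field counts are vesicles per cell multiplied by cells in view, so dividing by DAPI-stained nuclei removes the twofold difference.

Could monolayer culture itself produce vesicles that tumour cells lack? That would matter for a claim about tumours, but the aim is to choose a cultured line for imaging, and both are being compared as they will be used.

Rank the lines by vesicles per nucleus, averaging the 13 fields within each passage and treating passages as the three replicates. These two tie, with MCF-7 simply offering more vesicles per image at this density.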